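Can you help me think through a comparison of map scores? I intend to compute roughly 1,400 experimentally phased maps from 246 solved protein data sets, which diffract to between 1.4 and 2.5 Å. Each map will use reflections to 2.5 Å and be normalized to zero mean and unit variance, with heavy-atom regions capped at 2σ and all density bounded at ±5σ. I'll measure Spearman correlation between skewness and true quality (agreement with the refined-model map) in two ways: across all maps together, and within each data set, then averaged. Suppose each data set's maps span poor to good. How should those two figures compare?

The two figures would diverge if data sets followed substantially different curves of skewness against quality, since pooling mixes those curves. Diffraction limit is a natural candidate, because sharper density has higher peaks and more skew. However, every map is calculated to 2.5 Å, so a 1.4 Å crystal contributes no finer detail. Normalization removes scale differences, and the caps stop heavy atoms or a few extreme peaks from dominating the third moment.

Differences in B factor and solvent content will still produce some offsets. To spoil the pooled ranking, these would have to rival the change from a noisy map, with skewness near zero, to a good map with a pronounced positive tail. That is unlikely, and because every data set spans poor to good, quality should dominate both calculations. With only about six maps per set, individual coefficients will be noisy, but averaging 246 of them gives a stable figure.

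Expect both correlations to be strongly positive and close to each other, with at most a modest penalty for pooling.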